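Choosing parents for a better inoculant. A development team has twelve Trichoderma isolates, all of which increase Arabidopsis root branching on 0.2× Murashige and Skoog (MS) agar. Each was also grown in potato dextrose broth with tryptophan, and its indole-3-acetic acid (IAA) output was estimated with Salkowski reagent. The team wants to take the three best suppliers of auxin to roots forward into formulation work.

Retest every isolate in liquid 0.2× MS, beside the broth, before ranking any. A strong producer in broth can yield no detectable IAA in dilute plant medium, even with ample tryptophan, and still stimulate branching. Close relatives can differ, and Salkowski reagent also responds to other indoles.

Grow each isolate for 48 hours in both media, then for another 48 in fresh medium with or without 10 mM tryptophan. Include uninoculated and IAA-spiked media. Extract the filtrates at pH 3 with ethyl acetate in darkness, concentrate, and separate on silica beside indole standards. Stain with van Urk and Salkowski reagents (1:3) at 90°C for seven minutes.

Because other metabolites travel with IAA, require the standard's position and colour, plus strengthening with tryptophan. Then check that the extract activates DR5::GUS auxin reporter seedlings after 24 hours, against solvent and IAA controls.

Only isolates positive in MS have support as auxin suppliers under these conditions, although the others might make traces or respond to living roots. Test finalists in soil before formulation, since a strain that helps on plates can harm potted plants.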